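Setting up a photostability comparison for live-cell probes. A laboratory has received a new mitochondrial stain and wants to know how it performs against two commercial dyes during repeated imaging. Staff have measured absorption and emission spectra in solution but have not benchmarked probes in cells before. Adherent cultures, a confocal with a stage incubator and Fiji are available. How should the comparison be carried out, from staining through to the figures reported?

Image all three dyes under matched conditions, and compare both signal loss within mitochondria and how long they remain sharply labelled and tubular. Dye escaping damaged mitochondria can keep fluorescing in the ER, so whole-cell means alone can flatter a leaky dye and change the ranking.

Choose commercial dyes that share the new probe's laser line. Seed one cell line in glass-bottom dishes, titrate each dye over roughly 25 to 250 nM (higher if needed) for 30 minutes, and use the lowest concentrations giving clear tubules of similar brightness. Confirm the new probe's localisation separately against a spectrally distinct marker. Wash and image in phenol red-free medium at 37 °C with CO2.

Keep the objective, zoom, pinhole, dwell time and interval fixed. Measure power at the objective, and use the spectra to account for differences in absorption. Avoid saturation, then record about 300 frames at both routine and high power, using five fresh fields per dye on each of three days. Include fields imaged only at the start and end to reveal light-independent loss.

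In Fiji, subtract background and recalculate an Otsu mask for every frame, since mitochondria move and fade. Check that masks exclude ER and the ranking survives modest threshold changes. Measure mitochondrial and whole-cell intensity, the ratio of mitochondrial to cytoplasmic signal, segmented area and tubule width. Early brightening or slower whole-cell fading suggests leakage.

Report both normalised intensity curves and contrast with variation between days, frames to 20% mitochondrial signal loss, final retention, and frames until swelling (25% wider) and leakage, scored separately. Include starting brightness, concentrations, light dose and identically scaled early, middle and late images.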